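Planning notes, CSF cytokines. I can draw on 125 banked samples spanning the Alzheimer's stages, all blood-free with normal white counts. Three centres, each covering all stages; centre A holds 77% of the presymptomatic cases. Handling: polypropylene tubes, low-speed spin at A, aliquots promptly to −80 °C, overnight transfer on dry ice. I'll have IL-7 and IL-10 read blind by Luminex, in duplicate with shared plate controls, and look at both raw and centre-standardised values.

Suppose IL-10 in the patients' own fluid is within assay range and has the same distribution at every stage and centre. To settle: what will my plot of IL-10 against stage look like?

The feature to think through is that only centre A is described as spinning its samples, and A also supplies most of your presymptomatic cases. If spinning changed measured IL-10, a handling difference could look like a stage difference. Cells left in unspun fluid will rupture on freezing and thawing, so they could add cytokine or release proteases that degrade it.

There is very little cellular material here to do either. Blood-free CSF with a normal white count has at most about five cells per microlitre, usually fewer. These are mostly resting lymphocytes and monocytes, which make IL-10 on stimulation and do not keep substantial stores. As a rough estimate, adding even 1 pg/mL would require every cell to release several thousand to tens of thousands of molecules, which is implausible for that population. Prompt freezing leaves little time for new synthesis, and proteases from so few cells would be extremely dilute. Nor will the spin deplete A's samples, since soluble IL-10 does not sediment at low speed.

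The spin might also involve an extra tube, giving a dilute protein another surface to stick to. That loss would have to be appreciable against the spread between patients to shift the presymptomatic group visibly. With polypropylene throughout, brief contact and a vast excess of albumin competing for the surface, it is likely to be small.

Your plot should therefore be essentially flat, with similar medians and overlapping distributions at every stage, and ordinary patient and assay scatter. The concentration of presymptomatic cases at A cannot create a trend without a real measurement offset between centres, and this handling is unlikely to supply one. Raw and centre-standardised values should tell the same story, with the latter centred on zero.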